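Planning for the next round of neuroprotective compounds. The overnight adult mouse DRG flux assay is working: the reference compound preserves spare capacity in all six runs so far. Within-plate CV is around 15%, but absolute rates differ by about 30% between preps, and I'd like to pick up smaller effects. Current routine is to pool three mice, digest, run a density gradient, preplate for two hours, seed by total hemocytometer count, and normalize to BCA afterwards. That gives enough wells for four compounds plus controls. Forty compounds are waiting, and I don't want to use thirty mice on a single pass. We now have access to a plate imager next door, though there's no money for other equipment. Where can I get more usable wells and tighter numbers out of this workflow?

My first change would be to seed by neuron count and normalize to imaged neurons. Total counts and BCA both include glia, and BCA also picks up debris and laminin, so varying purity could explain much of that 30%. I'd count only large, phase-bright cells at seeding, then fix after the run and stain for NeuN or beta III tubulin with Hoechst, since Hoechst alone counts glia too. A brightfield scan beforehand would reveal any cells lost during the assay or staining.

For more wells, I'd try dropping the preplating and replacing the gradient with a cheap 15% BSA cushion. Both steps lose neurons, and counting after digestion, gradient and preplating will show how many. You may not need the purity: in overnight adult rat cultures, non-neuronal cells can add little to either OCR or ECAR even when they far outnumber neurons, probably because neurons are so much larger. Collecting ganglia from every spinal level helps too, if that isn't already routine.

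I'd spend one prep comparing the current and shortened methods at 100%, 70% and 50% of the present neuron density, seeding in central 10 to 20 µL drops and topping up after an hour. The winner is whichever gives the most wells while keeping basal OCR comfortably above about 20 pmol/min and preserving the reference effect without worsening the CV.

Mouse cultures may differ, so check the glial share on that plate, with and without injury. Shortly after plating, wash a few uncoated wells repeatedly, which removes most neurons while glia stick. Assay them beside unwashed sisters, stain to confirm that plenty of glia remained, and scale their rates to the mixed wells' glial count. If that share could explain the small effects you're after, or extra glia blunt the reference effect, the cleanup stays.

Expressing spare capacity relative to each well's basal rate should tighten things further, provided compounds don't shift basal itself. I'd randomize positions and compare against each plate's injured, uninjured and reference controls to cancel prep differences. Both calculations can be tried on the six existing runs today.

Finally, I'd screen at one concentration in four wells each. Fourteen compounds plus 18 control wells takes 74 wells, so reaching that yield would cover all forty with nine mice. At 15% CV, that only reliably detects effects around 30%, so the best six to eight need retesting with more wells across three independent preps. If yield won't stretch, I'd prescreen by neurite imaging in sparse cultures, accepting that it could miss purely metabolic protection.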